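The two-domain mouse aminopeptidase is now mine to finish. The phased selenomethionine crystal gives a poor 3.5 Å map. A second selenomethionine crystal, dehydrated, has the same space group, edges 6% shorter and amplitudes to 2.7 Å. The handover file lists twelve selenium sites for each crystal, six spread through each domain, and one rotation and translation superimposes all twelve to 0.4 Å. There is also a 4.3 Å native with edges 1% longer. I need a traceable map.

My first thought is whether that smaller cell hides a change of shape. With weak phases and a rough mask, a multidomain protein that bends on drying can defeat averaging under a single operator. If that were possible here, I would start with the 4.3 Å native and reach the dehydrated crystal later through separate density searches for each domain.

But the selenium sites settle it. They sample both domains, and all of them fit one transformation to 0.4 Å. An appreciable hinge rotation would have left one group badly misplaced. The molecule has moved as a unit, and I already have a good starting operator.

So I will average with the 2.7 Å data straight away. Its very different cell is an advantage, because it supplies more independent information. I will confirm consistent indexing, mask the whole molecule, refine the selenium-derived operator and extend the phases in small steps. Then I will look for continuous density in both domains, use the methionines to register the sequence, and monitor Rfree as I build.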